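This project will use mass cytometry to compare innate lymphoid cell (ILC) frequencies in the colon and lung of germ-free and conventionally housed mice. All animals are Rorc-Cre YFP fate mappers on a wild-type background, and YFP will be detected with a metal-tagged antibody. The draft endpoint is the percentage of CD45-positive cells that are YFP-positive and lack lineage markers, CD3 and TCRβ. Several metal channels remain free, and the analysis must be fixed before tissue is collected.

**Endpoint.** We will assign CD5 its own metal and count only CD5-negative cells as ILCs. The draft gate admits reporter-positive αβ T cells that have downregulated both CD3 and TCRβ, whatever the detector. T cells are so abundant that these can form roughly 40–80% of the gate, and their retained CD5 identifies them.

**Calculation.** Within live, single cells meeting the draft definition, we will set the CD5 boundary using a metal-minus-one control and the sample's T cells. We will measure the positive fraction, f, for every animal and organ. Housing groups will be compared on apparent frequency × (1 − f), since microbial exposure could alter contamination. Agreement between replicates will not count as evidence of purity.

**Validation.** The expected range has thin support and comes from fluorescence cytometry, so it will never substitute for measured values. We will sort both CD5 fractions from parallel samples for Trac and Trdc quantitative PCR, alongside αβ T, γδ T and non-T controls.

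**Reporting.** CD5 plots will accompany all frequencies. Identifying current ILC3s will additionally require RORγt staining.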